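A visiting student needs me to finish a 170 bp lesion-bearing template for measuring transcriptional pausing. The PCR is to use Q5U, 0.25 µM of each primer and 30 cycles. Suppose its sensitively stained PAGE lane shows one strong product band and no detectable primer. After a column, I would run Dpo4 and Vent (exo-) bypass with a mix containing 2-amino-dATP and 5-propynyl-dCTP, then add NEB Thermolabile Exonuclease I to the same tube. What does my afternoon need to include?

The step I want to think about is adding the nuclease to the bypass tube. Experience at the bench, though not a controlled comparison, says this can give primer dimers when excess primers sit with the polymerases and dNTPs at 37 °C. Those preparations need a column between bypass and digestion.

Here the PCR lane has no detectable primer. Whichever polymerase makes the dimers, it needs leftover primers to make them from, and this PCR has used them up. Direct addition gives usable templates with primer-depleted Q5U reactions, this nucleotide mix and this exonuclease, so the plan stands as written.

I will purify the PCR and run bypass for 1 h at 55 °C. Then I will pipette 0.5 µl of exonuclease per 100 µl straight into the reaction and incubate for 4 min at 37 °C. The tube goes on ice while the block climbs to 80 °C, followed by 1 min of inactivation. After the usual final column, I will elute in 50 µl of 10 mM Tris-HCl, pH 8.0, run the routine native and denaturing gels, and give the student the template.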